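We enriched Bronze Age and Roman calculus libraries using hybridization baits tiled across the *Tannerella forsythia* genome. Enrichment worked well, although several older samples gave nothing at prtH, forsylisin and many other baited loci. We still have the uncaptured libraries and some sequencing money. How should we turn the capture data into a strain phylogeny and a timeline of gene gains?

Shotgun sequence the uncaptured libraries deeply enough to assemble them, and identify the species first. Old calculus often holds *Candidatus* Tannerella abscondita, a close relative without prtH or forsylisin. Baits and aligners both tolerate mismatches, so it can pass for an early, less virulent *T. forsythia*. Capture also largely misses the relative's own genes, which have no baits.

1. Assemble and bin each library de novo. Require at least 50% completeness and less than 10% contamination.
2. Combine the bins with isolate genomes and ancient and modern metagenomic genomes spanning the genus.
3. Group them at 95% average nucleotide identity with dRep, and verify that the groups form clades in marker gene trees.
4. Map the captured reads competitively against one representative per group. Flag mixtures, and regard samples that would not assemble as provisionally assigned.
5. Build a separate phylogeny and gene timeline for each species, checking absences with the shotgun reads.

Pursue a gene gain only if the change through time persists within a single species.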